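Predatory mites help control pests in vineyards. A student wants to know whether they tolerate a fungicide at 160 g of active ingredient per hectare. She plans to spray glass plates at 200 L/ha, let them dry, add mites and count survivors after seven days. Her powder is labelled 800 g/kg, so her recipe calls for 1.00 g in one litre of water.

The 800 g/kg is the one input that nobody in her laboratory will have measured.

**1. Why could that change her conclusion?**

Actual content can lie a quarter or more from the declared value, and accurate weighing and spraying simply pass the error along. Weak powder could make a harmful rate appear tolerable. The frequency of large discrepancies is uncertain, so she must test her own supply.

**2. How should she set the recipe?**

She should assay three representative portions by validated chromatography with a certified standard, checking recovery and consistency. She needs 160 ÷ 200 = 0.80 g of active ingredient per litre, divided by the measured mass fraction. If the powder contained 640 g/kg, she would weigh 0.80 ÷ 0.64 = 1.25 g.

**3. Which exposure belongs in her report?**

She should report measured spray concentration (g/L) multiplied by measured deposit (L/ha), confirming that it reaches 160 g/ha. The concentration comes from analysing the stirred mixture sampled at loading. The deposit comes from weighing spare plates while still wet, before, during and after the series.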